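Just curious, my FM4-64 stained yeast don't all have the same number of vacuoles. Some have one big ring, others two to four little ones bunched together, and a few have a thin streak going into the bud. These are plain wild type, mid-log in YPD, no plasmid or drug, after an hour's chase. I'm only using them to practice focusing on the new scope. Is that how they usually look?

Yes, that's just how they usually look. Wild-type yeast growing in YPD typically have one to a few vacuole lobes, which continually fuse and divide, so single rings and little clusters appear side by side. The thin streak is the segregation structure, a tubule or string of vesicles through which the mother passes some vacuole to her bud.

Those streaks make good focusing practice. Find the cells in brightfield, switch to fluorescence, and adjust until the rings are thin and crisp, then move slowly up and down to follow a streak through the bud neck. If the cells drift, coat the coverslip with concanavalin A. Mount them in synthetic medium if you have some, since YPD adds background and water makes the lobes swell and fuse.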